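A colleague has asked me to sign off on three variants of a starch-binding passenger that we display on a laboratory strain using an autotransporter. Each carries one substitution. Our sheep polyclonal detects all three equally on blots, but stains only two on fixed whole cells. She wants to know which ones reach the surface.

The two stained variants do. The third remains open, because blotting unfolds the protein, whereas staining needs epitopes reachable in its fixed shape. A lone substitution can apparently bury those, even for a polyclonal, leaving export and function intact. Nobody knows how commonly. I'll insert triple FLAG away from the mutation in this variant and wild type, confirm unchanged expression, and co-stain intact cells alongside untagged and export-defective controls. FLAG staining would show export despite the silent serum. Without it, I'd still need protease shaving and any shedding checked before declaring failure.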